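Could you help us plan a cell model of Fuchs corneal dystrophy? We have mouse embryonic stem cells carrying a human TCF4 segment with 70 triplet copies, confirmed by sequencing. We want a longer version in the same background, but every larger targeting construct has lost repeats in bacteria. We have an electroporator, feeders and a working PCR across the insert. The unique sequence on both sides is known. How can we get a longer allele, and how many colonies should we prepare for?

Make one double-strand break beside the integrated repeat with wild-type Cas9, then screen for clones that lengthened it during repair. A D10A nickase looks safer because it spares the flanks, but it may give you no expansions. Its success at the C9orf72 hexanucleotide repeat does not predict success at a triplet repeat. With cutting, plan on a few percent of clones gaining length.

1. Choose a guide that cuts unique sequence about 15 bp from the tract. If you can, pilot each side separately, since yield can depend strongly on the side.
2. Precomplex about 120 pmol of wild-type Cas9 protein with 230 pmol of guide RNA and electroporate two million cells. You need no donor or drug selection. Subclone untreated cells to reveal spontaneous length changes.
3. Plate on feeders, move to gelatin two days later, and pick colonies ten days after electroporation.
4. Prepare for 200–300 colonies. At expansion frequency p, a 95% chance of at least one hit takes ln(0.05)/ln(1−p) colonies, which is about 100 at 3% and 300 at 1%. Revise p after your first plate.
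5. Run your PCR beside parental DNA and look for larger products. Do not count a blank lane as an expansion, because a primer site may have been deleted.
6. Check candidates by long-read sequencing for length, purity and mosaicism. Measure the gain directly, since a short tract may not gain as much as a long one.
7. Sequence both flanks, expecting small indels at the cut. Keep cut but unexpanded siblings to control for those changes, and recheck the guide site before any second round.

The evidence is thin and results differ between labs, so this may not hold in your line. Check by counting confirmed expansions on the first plate, ideally with a nickase plate alongside, before you scale up.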